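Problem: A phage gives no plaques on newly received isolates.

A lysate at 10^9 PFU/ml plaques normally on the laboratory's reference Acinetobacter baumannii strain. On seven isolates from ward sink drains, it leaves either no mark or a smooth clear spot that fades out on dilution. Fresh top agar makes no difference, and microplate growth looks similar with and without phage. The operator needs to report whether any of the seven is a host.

**Possible causes:** The isolates may be non-hosts, or they may support replication that neither test reveals. A. baumannii can amplify a phage in broth without plaquing and without any loss of turbidity. Smooth clearing does not decide the matter, and pouring further overlays preserves the same weakness.

**Action:** Test whether the phage survives repeated dilution in liquid culture, using the reference strain to count it. A detector strain that gives countable plaques is indispensable, since empty titration plates otherwise tell you nothing.

1. Prepare three tubes per isolate, each holding 6 ml LB, a 1:100 inoculum of overnight culture and approximately 10^4 PFU/ml phage.
2. Prepare controls containing reference strain plus phage, phage only, and each isolate only.
3. Incubate with shaking at 37°C for three days, passing 1:100 into new medium every 24 hours.
4. Withdraw samples ahead of each passage and at 72 hours. Remove cells by filtration, or with chloroform for a tolerant phage.
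5. Titrate every sample on lawns of the reference strain.

**Interpretation:** Leftover input cannot exceed the initial titre divided by 100 for each passage. After two, that is around 1 PFU/ml, far under the 200 PFU/ml threshold of a 5 µl spot.

- If phage remains detectable well above carryover and controls are clean, report "replicates in liquid" next to the lawn result.
- If phage is lost but multiplies on the reference strain, report "no infection detected".
- If an isolate-only sample marks the lawn, suspect a prophage or inhibitor and withhold the call.
- If the reference culture fails to amplify phage, the run is invalid.
- If amplification is delayed or confined to one tube, suspect mutants and restart from the original lysate.

**Caution:** The frequency of hidden hosts is not well known, so test all seven. Replication alone does not show that the phage can control an isolate's growth.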